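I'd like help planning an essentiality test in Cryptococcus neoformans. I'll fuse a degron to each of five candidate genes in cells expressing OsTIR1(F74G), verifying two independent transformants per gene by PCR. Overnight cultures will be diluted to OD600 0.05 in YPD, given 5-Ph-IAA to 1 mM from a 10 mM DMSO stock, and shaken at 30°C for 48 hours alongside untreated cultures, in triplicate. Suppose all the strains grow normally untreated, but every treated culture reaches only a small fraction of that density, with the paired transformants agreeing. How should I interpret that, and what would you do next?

The interpretation depends on what the treated cultures receive besides a degradation signal. Reaching 1 mM from a 10 mM stock is a tenfold dilution, so they contain 10% DMSO, while the untreated cultures contain none. Cryptococcus generally tolerates about 1%, but growth suffers at several percent, and 10% is enough to inhibit it severely. The solvent alone could produce the whole result. Agreement between transformants offers no protection, because both receive the same exposure.

The auxin might also be toxic. OsTIR1(F74G) is designed to respond to roughly micromolar 5-Ph-IAA, so 1 mM is about a hundred to a thousand times the usual dose. Some inhibition independent of the degron is possible at that level, but its size is uncertain, and it is secondary to the DMSO. A similar collapse across all five genes fits a shared chemical insult, although it does not exclude any of them being essential.

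The poor growth is therefore most likely DMSO toxicity and establishes nothing about essentiality. The untagged parent would be expected to grow poorly under the same treatment. The experiment should be repeated at 1 and 10 µM 5-Ph-IAA, with DMSO matched at 0.1% in every culture, including vehicle controls. The untagged OsTIR1(F74G) parent should be included at each dose, and loss of each tagged protein checked by immunoblot. Growth failure confined to tagged strains given auxin would then support a requirement for that gene, and washout followed by plating would distinguish arrest from death.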